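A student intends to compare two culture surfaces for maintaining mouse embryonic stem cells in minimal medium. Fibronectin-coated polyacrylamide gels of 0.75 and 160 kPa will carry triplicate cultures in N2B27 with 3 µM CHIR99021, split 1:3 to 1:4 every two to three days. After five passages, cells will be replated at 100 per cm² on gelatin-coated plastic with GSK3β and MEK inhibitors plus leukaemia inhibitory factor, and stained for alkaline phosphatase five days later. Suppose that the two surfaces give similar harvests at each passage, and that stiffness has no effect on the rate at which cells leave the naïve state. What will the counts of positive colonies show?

Fixed split ratios could carry a survival difference forward as a density difference. This matters in principle because embryonic stem cells condition their medium with factors such as LIF and FGF4, which influence self-renewal. It would require a sustained gap in cell numbers, however, and the harvests are similar at every passage. Comparable splits therefore give comparable densities, and replating at a counted 100 cells per cm² equalises the final assay.

The gels could also act as reservoirs, taking up CHIR99021 or medium components, with the denser stiff gel perhaps retaining more. Yet a gel a few hundred micrometres thick holds roughly a tenth or less of the volume of the medium above it. Polyacrylamide is hydrophilic and binds little, and each feed replenishes the inhibitor. Appreciably different dosing would require strong, selective binding, which is unlikely here.

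Coating and dissociation could select cells, since rounded naïve colonies and spread differentiating cells adhere differently. To change the counts, one surface would have to lose a substantial share of one cell type while making up the total with the other. Both present fibronectin, and the matched harvests give no sign of such losses. Neither gel accompanies the cells into the final assay, where both groups meet the same gelatin, inhibitors and LIF. That medium supports cells still capable of naïve self-renewal and eliminates most committed ones, so alkaline phosphatase colonies are a reasonable measure of the remaining naïve fraction.

The counts should therefore be similar for the 0.75 and 160 kPa gels, within the variation among cultures. Both may fall below those from cells kept throughout in both inhibitors plus LIF, because CHIR99021 alone supports self-renewal only partially, but under the stated assumptions neither surface should have a consistent advantage.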